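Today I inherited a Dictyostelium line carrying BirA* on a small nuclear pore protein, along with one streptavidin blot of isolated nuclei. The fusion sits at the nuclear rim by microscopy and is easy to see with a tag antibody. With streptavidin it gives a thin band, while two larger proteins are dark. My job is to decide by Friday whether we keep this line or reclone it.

Recloning is tempting, since the fusion usually dominates these blots. But a band reflects how much protein is nearby, how close it is, and how readily it accepts biotin, all multiplied together. That last factor can leave even the bait faint. Dictyostelium γ-tubulin behaves this way while its attached ligase labels the surrounding scaffolds well. I cannot assume my protein does the same, so I will look for any record of another ligase fusion labeling it.

The deciding question is whether those dark bands are specific. I need ligase-only nuclei beside mine, remembering the naturally biotinylated carboxylases near 77, 80 and 257 kDa. I will cut one wide blot into strips, probe with streptavidin or antibodies to likely neighbors, and realign them.

If neighbors are labeled above background, this correctly localized fusion works and we keep it. I can then put the ligase on one of those neighbors. If it labels other proteins but hardly touches ours, poor acceptance becomes more likely still. If my line shows only background, I will check expression, ligase activity and biotin supply.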